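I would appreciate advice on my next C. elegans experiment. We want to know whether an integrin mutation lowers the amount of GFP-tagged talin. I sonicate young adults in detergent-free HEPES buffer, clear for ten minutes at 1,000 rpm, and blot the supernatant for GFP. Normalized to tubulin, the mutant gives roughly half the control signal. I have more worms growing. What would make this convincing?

First find out how much talin you are discarding. Your clearing spin is a fractionation: even at 1,000 rpm, membranes and their bound proteins can sediment. If more talin pellets in the mutant, you can see a twofold drop with none lost. Neither repeats nor tubulin will correct that.

1. For each strain, boil about 100 adults in 60 µl of SDS lysis and sample buffer. Load about 25 worms' worth, uncleared, to measure the total.
2. Sonicate matched worms without detergent, checking that both strains break comparably. Save some input and immediately spin the rest as usual, recording the g-force.
3. Resuspend each pellet to its supernatant's volume. Boil both in sample buffer and load equal volumes, since equal protein masses would distort the proportions.
4. Check that the pellet and supernatant signals add up to the equivalent input, then calculate p = P/(P + S).

Repeat with independent preparations. A lower total supports reduced abundance, whereas a higher p with an undiminished total indicates redistribution. Both can happen together. If p shifts, image talin against a membrane marker, because aggregates also sediment.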